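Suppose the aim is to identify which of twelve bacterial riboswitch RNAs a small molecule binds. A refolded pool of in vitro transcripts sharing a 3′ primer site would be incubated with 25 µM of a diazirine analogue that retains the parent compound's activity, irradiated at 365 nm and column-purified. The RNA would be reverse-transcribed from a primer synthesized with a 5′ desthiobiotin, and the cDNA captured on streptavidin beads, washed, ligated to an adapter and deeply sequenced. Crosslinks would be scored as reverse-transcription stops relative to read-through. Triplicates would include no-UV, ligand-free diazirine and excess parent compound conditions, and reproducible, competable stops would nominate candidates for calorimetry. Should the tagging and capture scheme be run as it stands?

The assay registers where each cDNA ends. Because the desthiobiotin is on the primer, the beads collect stopped and full-length cDNAs alike, whether or not their templates were crosslinked. The capture therefore provides no enrichment for crosslinks. That would be a flaw if bead recovery were the evidence of binding, but the score is stops relative to read-through, which requires keeping both.

The question is then whether unenriched stops can be seen. With only twelve RNAs, 100,000 informative reads per transcript per library is realistic. A crosslink stopping 0.5% of molecules at one position would add about 500 counts. Even against an equal natural background, that is far above counting noise, and triplicates will show the real variability. Unextended primer will also be captured and may ligate to the adapter, but even losing nine reads in ten would leave about 100 counts against 50 in each replicate, with further sequencing able to restore depth.

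Desthiobiotin binds streptavidin less tightly than biotin, but well enough for ordinary washing and ligation. Every cDNA carries the same tag, so modest losses should affect both sides of the ratio. Ligation preferences will distort comparisons between positions, but should largely cancel when the same position is compared across conditions.

Other things can produce a stop. RNA structure and pre-existing breaks will appear without UV, while irradiation damage and generic diazirine reactivity will appear with the ligand-free probe. Nonspecific labeling by the analogue should generally resist competition, and column purification limits any effect of free compound on the polymerase. A competable stop could still reflect a ligand-induced change in folding away from the pocket, but that would nominate the right RNA, and calorimetry will test binding directly.

A true binder could give no stop if the diazirine points into solvent, the enzyme bypasses the adduct or the transcript misfolds. Retained activity does not exclude these possibilities, so a silent RNA is not a proven nonbinder. However, moving the tag to the probe would not cure them, and the plan claims only to nominate candidates.

The tagging and capture scheme suits the intended measurement and should be run as it stands.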